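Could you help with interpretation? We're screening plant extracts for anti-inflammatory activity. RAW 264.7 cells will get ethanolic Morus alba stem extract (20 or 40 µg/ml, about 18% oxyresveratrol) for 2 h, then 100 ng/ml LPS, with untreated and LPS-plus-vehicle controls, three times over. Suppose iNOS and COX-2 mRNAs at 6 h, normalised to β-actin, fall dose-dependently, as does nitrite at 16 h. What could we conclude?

My first thought is whether the extract could lower these readouts simply by harming the cells, since fewer living macrophages make less nitrite. At 18%, the two doses supply roughly 15 and 30 µM oxyresveratrol, levels I would expect RAW 264.7 cells to tolerate, although the rest of the extract is less defined. Cell loss also explains the mRNA result poorly, because normalising to β-actin largely cancels cell number. Toxicity would have to suppress induced transcripts preferentially within eight hours of dosing, which is possible but unlikely here. Steady actin values and a parallel viability count at 16 h would confirm this.

I also wonder whether polyphenols could scavenge nitric oxide or interfere with nitrite detection. That might exaggerate the nitrite fall, but it would not account for lower iNOS and COX-2 mRNA in washed cells.

I would therefore conclude that the extract dose-dependently suppresses LPS-induced iNOS and COX-2 mRNA expression and nitric oxide output, making it a reasonable anti-inflammatory hit in vitro. Reduced iNOS expression probably explains much of the nitrite fall. Oxyresveratrol is a plausible contributor, but these data would not identify the active constituent or pathway, or establish efficacy in animals.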